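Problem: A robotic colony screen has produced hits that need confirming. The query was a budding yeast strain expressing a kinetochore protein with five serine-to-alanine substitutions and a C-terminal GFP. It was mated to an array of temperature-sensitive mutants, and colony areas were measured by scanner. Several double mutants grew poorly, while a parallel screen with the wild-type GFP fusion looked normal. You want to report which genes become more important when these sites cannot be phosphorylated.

Cause: Each colony's size reflects the whole query protein, including its GFP. A tag can be harmless on the wild type yet alter the mutant, even turning suppression into enhancement. The parallel screen cannot detect an effect that requires both changes.

Remedy: Put only the five substitutions at the native locus, leaving no tag or marker. Sequence the entire gene through its stop codon. Cross this strain to the hits, genotype the spores, and compare double mutants with single-mutant siblings across temperatures. Base your report on the untagged results.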